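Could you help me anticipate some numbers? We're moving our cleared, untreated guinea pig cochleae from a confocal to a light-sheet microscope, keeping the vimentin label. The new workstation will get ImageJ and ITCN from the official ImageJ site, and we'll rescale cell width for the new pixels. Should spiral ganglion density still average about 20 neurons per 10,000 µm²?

Along with the microscope, you're replacing your copy of the analysis software. A fresh installation can carry a familiar name and a different built-in rule for separating objects from background. The measurement then shifts, and the more conspicuous change gets the credit.

Of the two ITCN versions, the one on that site reportedly runs at a threshold of 0.0, with no way to alter it. On confocal sections it exceeds hand counts about 1.6-fold, probably by taking slight bumps in brightness for neurons. If light-sheet images behave similarly, which needs checking, you would get a little over 30, and might conclude that the new instrument reveals cells the old one missed.

Put the UC Santa Barbara version on the workstation and enter 0.1 as the threshold. Because the optics are new, have matching areas from every turn counted blind by hand, and use the ratio of manual to automated totals as your correction. Any old confocal counts made at 0.0 can be multiplied by about 0.63 for a whole-cochlea estimate, but use your measured ratio for the light-sheet data.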